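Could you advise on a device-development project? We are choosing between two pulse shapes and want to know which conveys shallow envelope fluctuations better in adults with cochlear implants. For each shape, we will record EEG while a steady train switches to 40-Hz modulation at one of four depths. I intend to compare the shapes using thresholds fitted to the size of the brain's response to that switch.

Base the comparison on the 40-Hz steady-state response during the modulated stretch. The switch response usually drops out below full depth despite continued encoding, so both fitted thresholds would be inflated or undefined.

Sample fast enough to interpolate across pulse artifacts. For each listener and shape, record full-depth modulation at 34, 37, 40 and 43 Hz, and regress unwrapped phase lag in degrees on frequency. Slope/360 should be 0.030–0.050 seconds, while near zero indicates artifact. In validated recordings, test the 40-Hz Fourier coefficients with Hotelling's T². Compare the shallowest significant depths, remembering that they are only upper bounds.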